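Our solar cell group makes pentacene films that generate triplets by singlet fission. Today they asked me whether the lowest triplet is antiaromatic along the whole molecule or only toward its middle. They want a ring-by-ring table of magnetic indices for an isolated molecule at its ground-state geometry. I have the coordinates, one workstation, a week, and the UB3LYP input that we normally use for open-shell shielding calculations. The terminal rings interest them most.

The terminal rings may have weak responses, and weak responses are where the choice of method decides the label. For small acene triplets, UB3LYP gives nucleus-independent chemical shifts, NICS(1)zz, about 10–30 ppm more positive than full π-space CASSCF does. A reading around +10 ppm could therefore belong to a nonaromatic ring. Finding ⟨S²⟩ near 2 would not reassure me, because the bias occurs without appreciable spin contamination.

I would prefer CASSCF, but twenty-two electrons in twenty-two orbitals is beyond my workstation. What I can afford is a second calculation that usually errs the opposite way, namely UHF.

First, I will run the triplet with both UB3LYP and UHF, using gauge-including atomic orbitals, 6-311G(d) and the same ground-state coordinates. I will inspect the symmetry and singly occupied orbitals to make sure both describe T1.

Second, I will read the orbital shielding 1 Å above every ring center and calculate NICS(1)zz = −σzz, with z normal to the molecule. Ground-state benzene, at about −27 ppm, gives me a sense of scale.

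Third, I will put the two columns side by side. Two clearly positive entries mean antiaromatic, two clearly negative entries mean aromatic, and two within a few ppm of zero mean nonaromatic. Modest entries that straddle zero go down as probably nonaromatic, with both quoted. I will leave any large conflict unresolved.

Fourth, I will see whether isotropic NICS(0) and NICS(1) are also near zero for the doubtful rings. NICS(0)zz is a poor check, as it can stay strongly positive in a nonaromatic ring. If doubt remains, I will map isotropic shielding and look for the deshielded interior and weakened, outwardly displaced bond shielding of strong antiaromaticity.

My covering note must say that the two columns are not strict bounds. The bias is poorly established at pentacene's size and may be smaller, so I will subtract no fixed correction.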